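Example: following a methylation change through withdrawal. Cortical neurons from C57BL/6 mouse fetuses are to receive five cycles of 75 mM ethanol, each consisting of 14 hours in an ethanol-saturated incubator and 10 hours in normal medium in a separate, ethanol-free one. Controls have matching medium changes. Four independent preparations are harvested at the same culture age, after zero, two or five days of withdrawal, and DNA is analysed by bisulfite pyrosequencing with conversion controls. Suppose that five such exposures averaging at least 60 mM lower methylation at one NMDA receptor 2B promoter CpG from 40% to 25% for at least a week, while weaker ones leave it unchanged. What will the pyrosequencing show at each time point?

The important detail is the ethanol-saturated incubator. Ethanol is volatile, and a dish at 37 °C in an ordinary incubator can lose a large share of its dose over 14 hours. Here that would matter if the average concentration fell from 75 mM to below 60 mM, a shortfall of more than 20%. With a steady decline, the medium would have to end each exposure below roughly 45 mM.

Net evaporation, however, requires the air above the dish to hold less ethanol than it would at equilibrium with the medium. Loading the incubator atmosphere with ethanol removes that gradient, and brief door openings will not produce a sustained loss of the size needed. The neurons should receive five exposures comfortably above the threshold, with the separate ethanol-free incubator providing real withdrawal between them.

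Methylation at the responsive CpG will therefore have fallen by the end of treatment. Since the change lasts at least a week, both later harvests fall within its lifetime. Matching medium changes and culture age keeps handling and maturation comparable, and the conversion controls confirm that unconverted cytosines are not being counted as methylated.

Pyrosequencing should show about 25% methylation in treated neurons after zero, two and five days of withdrawal, against about 40% in controls. Allowing for a few points of scatter among the four preparations, that is a steady reduction of about 15 percentage points, with no recovery by day five.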